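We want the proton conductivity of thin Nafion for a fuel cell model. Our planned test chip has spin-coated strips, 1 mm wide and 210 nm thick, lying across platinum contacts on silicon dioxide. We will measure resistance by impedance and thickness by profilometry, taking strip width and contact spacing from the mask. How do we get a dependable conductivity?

Conductivity is L/(Rwt), for spacing L, resistance R, width w and thickness t. Using the mask width therefore requires intact, separate strips.

Drying conserves solids, so wet depth equals t divided by solids volume fraction. At 0.3%, that is 70 µm. Liftoff resist of 2 µm would remain underwater, in effect, for most of drying, encouraging a sheet that tears and changes w. Hence start with 15–20 µm resist, whose walls should part the liquid sooner.

Evidence for this height is limited, so verify each strip's outline and thickness before calculating.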